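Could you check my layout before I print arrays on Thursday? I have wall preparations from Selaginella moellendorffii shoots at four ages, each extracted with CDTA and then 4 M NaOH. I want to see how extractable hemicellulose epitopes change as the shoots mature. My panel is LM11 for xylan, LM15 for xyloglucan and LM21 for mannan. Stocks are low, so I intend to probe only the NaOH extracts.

Your layout is suitable, so go ahead with NaOH alone.

Assigning antibodies to extracts by convention causes trouble in spikemoss when the target is pectin. Its homogalacturonan, galactan and arabinan epitopes are released mainly by NaOH, so probing only CDTA can make them seem absent. Your three antibodies all recognize hemicelluloses, however. In spikemoss, those signals occur almost entirely in the alkali extract, and probing CDTA would use up stock for little information.

Print a dilution series of every NaOH extract, matching the spots by starting wall mass. Put all four ages on each array, with biological replicates, and include a control without primary antibody. Subtract background, choose a dilution at which the spots are unsaturated, and compare ages separately for each antibody.

Report the values as relative signals of alkali-extractable epitopes. They are semi-quantitative, so a brighter LM21 spot than LM11 spot does not establish that the wall holds more mannan than xylan. You can print on Thursday as planned.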